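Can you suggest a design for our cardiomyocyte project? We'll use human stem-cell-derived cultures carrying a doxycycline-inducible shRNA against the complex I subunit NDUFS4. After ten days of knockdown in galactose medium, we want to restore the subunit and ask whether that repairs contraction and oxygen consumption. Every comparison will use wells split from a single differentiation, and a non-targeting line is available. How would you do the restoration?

Variation between differentiations is what most people would fear, and your split wells remove it from the comparison.

My attention goes to the inducer, which acts on the organelle you're studying. Cells with spare capacity can hide a chemical insult that becomes limiting once a component is depleted. Washing the chemical out may then revive the depleted cells selectively, whether or not much of the component has returned.

Doxycycline inhibits mitochondrial ribosomes, which make several other complex I subunits, and galactose makes your cells depend on respiration. A washout could thus exaggerate what NDUFS4 repairs while the non-targeting line barely moves. For your cultures this is only a suspicion. It comes from limited evidence in frataxin knockdown mice, and other groups' results point both ways.

I would restore the subunit without changing the doxycycline concentration. Recode its cDNA to escape the hairpin, use a promoter that doesn't depend on the drug, and titrate delivery to approximately the protein level of uninduced cells. Once the deficit appears, assign matched wells at random to this construct or empty vector. Include washout wells as a comparison, and measure NDUFS4 and function at baseline, early in recovery and at the end.

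Improvement with the construct supports rescue by the subunit, while improvement after washout but ahead of the protein suggests drug relief. To check sensitivity directly, deplete NDUFS4 by a drug-free method, and see whether your doxycycline dose harms those cells more than normal ones.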